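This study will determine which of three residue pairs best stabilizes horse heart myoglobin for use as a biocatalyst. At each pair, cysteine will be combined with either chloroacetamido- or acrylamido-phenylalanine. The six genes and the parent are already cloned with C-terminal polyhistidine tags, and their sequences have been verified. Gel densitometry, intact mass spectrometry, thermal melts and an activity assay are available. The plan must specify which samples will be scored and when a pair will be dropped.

Only untagged preparations will count toward site selection. Using the existing clones with nickel resin could generate oligomers at sound positions and cause false rejections. We will therefore introduce TAA upstream of every tag, purify by cation exchange at pH 6.0, exclude truncated products, and incubate overnight at pH 8.5. Samples will be returned to pH 7.0 for analysis.

The primary outcome will be stapled monomer as a proportion of all myoglobin in the lane, measured before gel filtration. We will verify chloroacetamide products by their 36 Da decrease. Acrylamide products will be treated with iodoacetamide, and a 57 Da increase will identify open chains.

A pair will be dropped for poor closure only if its untagged chloroacetamide version still performs badly after incubation. Residual dimer of roughly a quarter will not by itself disqualify it. The remaining candidates will be ranked on melting temperature, provided they retain heme and useful activity.

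Because the basis for avoiding tags is slight, one design will also undergo tagged nickel purification and be reported separately.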